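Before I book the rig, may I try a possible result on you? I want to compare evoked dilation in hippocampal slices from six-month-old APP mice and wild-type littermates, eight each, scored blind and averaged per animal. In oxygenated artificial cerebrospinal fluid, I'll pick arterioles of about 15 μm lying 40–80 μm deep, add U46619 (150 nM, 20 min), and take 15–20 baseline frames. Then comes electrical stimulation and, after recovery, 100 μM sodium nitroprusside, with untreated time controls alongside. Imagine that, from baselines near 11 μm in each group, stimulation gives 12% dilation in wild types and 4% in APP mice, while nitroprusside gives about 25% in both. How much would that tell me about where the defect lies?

The signal has to pass from stimulated axons through neurons and astrocytes to a released dilator, and then to smooth muscle. Nitroprusside enters near the end, supplying nitric oxide directly.

Unequal U46619 constriction could distort the percentages, but both groups go from about 15 to 11 μm, leaving similar room to dilate. Your responses are roughly 1.3 versus 0.4 μm, and a small mismatch in tone could not plausibly produce that threefold gap while leaving both nitroprusside responses near 2.8 μm. The time controls cover fading constriction.

The more relevant limit is that 100 μM nitroprusside is probably near maximal. It could conceal reduced sensitivity to small amounts of nitric oxide, and it does not test responses to potassium or prostaglandins. That narrows the claim without undermining the comparison.

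You could conclude that evoked neurovascular coupling is impaired while the vessels retain their capacity to relax to nitric oxide. The defect most likely lies upstream of the relaxation machinery, in generating, delivering or sensing the dilator signal. You could not yet choose among neurons, astrocytes and endothelium. It is worth booking the rig, and field potentials, endfoot calcium and a submaximal nitroprusside dose would narrow the location further.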